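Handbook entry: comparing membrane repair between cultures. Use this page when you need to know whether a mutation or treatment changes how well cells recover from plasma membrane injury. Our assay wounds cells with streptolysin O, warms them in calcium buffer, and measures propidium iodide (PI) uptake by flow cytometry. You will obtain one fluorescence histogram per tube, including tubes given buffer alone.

1. Test several doses, initially 50–300 ng/ml, because mild wounding can conceal defects.
2. Allow one to two minutes of repair, then chill and stain, because slow cells may catch up by five.
3. Fix the gate at the live no-toxin peak's 99th percentile, and score cells above it as incompletely resealed. A valley gate passes slightly leaky cells as repaired.
4. Overlay histograms, since partial defects can produce intermediate cells or a right-shifted dim peak.
5. Verify by imaging attached cells, because evidence is thin and laboratories disagree.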